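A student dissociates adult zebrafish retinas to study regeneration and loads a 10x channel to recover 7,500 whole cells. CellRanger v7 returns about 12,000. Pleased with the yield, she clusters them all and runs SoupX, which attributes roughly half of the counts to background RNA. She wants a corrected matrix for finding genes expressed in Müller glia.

**1. What should she examine before correcting anything, and why?**

She should look for a separate low peak in a histogram of log UMIs per called barcode. Her unexpected extra cells may be empty droplets or debris. These resemble pure background and can multiply SoupX's estimate several times, so correction would erase real glial expression.

**2. If that peak is present, what should she do?**

The main remedy is rerunning CellRanger with `--force-cells=9000`, about 20% over her target. She should go higher if the low peak disappears entirely. She then discards barcodes below this library's trough, unless provisional clustering reveals markers of their own. After reclustering, she runs `autoEstCont` with the retained cells, their clusters and the full raw matrix.

**3. When can she trust the answer?**

The approach has had little testing across tissues, so she should confirm that neighboring caps give similar estimates. Values of 0–10% are usual for whole cells. She must also confirm that her loading count was sound and that she has not discarded real RNA-poor cells.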